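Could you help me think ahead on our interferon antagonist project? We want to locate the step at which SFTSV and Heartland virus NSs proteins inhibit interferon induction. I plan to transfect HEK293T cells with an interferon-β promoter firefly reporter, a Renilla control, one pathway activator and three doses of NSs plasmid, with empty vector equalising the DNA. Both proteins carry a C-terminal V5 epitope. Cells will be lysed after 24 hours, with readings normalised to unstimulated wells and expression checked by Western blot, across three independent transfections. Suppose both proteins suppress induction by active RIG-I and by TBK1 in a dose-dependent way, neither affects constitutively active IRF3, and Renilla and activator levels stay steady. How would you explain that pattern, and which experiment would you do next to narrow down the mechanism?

I start from the order of the pathway: RIG-I signals through MAVS to TBK1 and IKKε, which phosphorylate IRF3, allowing it to dimerise, enter the nucleus and activate the promoter. An inhibitor should suppress activators at or above its target and be bypassed by those below it. Here the boundary falls between TBK1 and activated IRF3.

Could the suppression just reflect toxicity or reduced expression? I would then expect Renilla or activator levels to fall, and the response to active IRF3 to suffer too. None of that happens, so I can set it aside.

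I also wonder whether the V5 tag alters folding or covers a binding surface. To change the interpretation, this short epitope would have to create the same step-specific inhibition in both proteins, or selectively erase an additional downstream activity. Both seem unlikely, and neither is needed to explain the data. A modest effect on potency is more plausible, which would matter for ranking the proteins but would not move the block I can see.

My reading is therefore that both NSs proteins act at TBK1 or its activation of IRF3, leaving already activated IRF3 functional. The likeliest mechanism is that they bind TBK1 and keep it from its substrate, although an additional upstream effect would be hidden in this assay.

Next I would co-immunoprecipitate each NSs-V5 with TBK1, ideally the endogenous protein, using empty vector and an unrelated V5 protein as controls. In the same experiment, with RIG-I stimulation, I would blot for TBK1 phospho-Ser172 and IRF3 phospho-Ser396 alongside their totals. Loss of both signals would suggest blocked kinase activation, whereas preserved phospho-TBK1 with reduced phospho-IRF3 would suggest blocked substrate access. I expect TBK1 binding and reduced IRF3 phosphorylation, and immunofluorescence would then show whether TBK1 is sequestered in cytoplasmic NSs inclusions, as is particularly likely for SFTSV.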